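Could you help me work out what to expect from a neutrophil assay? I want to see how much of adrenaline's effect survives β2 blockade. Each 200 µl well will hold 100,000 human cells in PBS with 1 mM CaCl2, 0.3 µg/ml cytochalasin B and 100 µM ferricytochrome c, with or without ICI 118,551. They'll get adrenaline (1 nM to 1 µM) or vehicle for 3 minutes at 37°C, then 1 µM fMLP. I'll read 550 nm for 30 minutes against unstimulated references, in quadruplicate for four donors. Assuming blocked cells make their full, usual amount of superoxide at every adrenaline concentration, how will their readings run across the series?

The signal depends on how much superoxide cytochrome c captures, so equal production gives equal readings unless adrenaline interferes with detection. A rough yield for 100,000 stimulated neutrophils is 1–2 nmol, or 5–10 µM in these wells, leaving the 100 µM cytochrome c in ample excess.

Adrenaline does react with superoxide, and scavenging could mimic inhibition that survives blockade. However, its rate constant is roughly 10⁴–10⁵ M⁻¹s⁻¹, against roughly 10⁵–10⁶ for cytochrome c, which is also a hundred times more concentrated than the highest adrenaline dose. Adrenaline would therefore intercept about 1% at most, and proportionally less down the series. A 10% loss would require at least ten times the top concentration.

Adrenaline could also raise the signal by reducing cytochrome c directly. This is slow near neutral pH, is limited by the small amount present, and is subtracted by unstimulated references containing matching adrenaline.

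The blocked wells should therefore read essentially flat from 1 nM to 1 µM, matching ICI 118,551 plus vehicle. Each should rise quickly over the first few minutes after fMLP and level off, at very roughly 0.1 absorbance units above its reference, depending on the donor. A substantial downward trend would indicate reduced production rather than scavenging.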